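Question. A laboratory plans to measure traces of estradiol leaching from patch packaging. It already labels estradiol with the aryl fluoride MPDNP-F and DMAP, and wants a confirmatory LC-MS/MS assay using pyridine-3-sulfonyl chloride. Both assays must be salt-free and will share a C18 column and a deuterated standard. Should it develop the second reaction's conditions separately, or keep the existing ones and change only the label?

Model answer. Keeping the conditions assumes that success with one reaction carries over to another on the same molecule. However, a promoter's effectiveness depends on both reaction partners. A borrowed one may work just well enough to give a peak and a straight calibration line, so nobody asks how much product is missing.

DMAP does promote the aryl fluoride reaction. With pyridine-3-sulfonyl chloride, though, it yields only around two-fifths as much as the customary carbonate buffer, a figure that rests on limited evidence and has no established explanation. The shared standard would conceal the deficit in the ratios. Low findings could go unconfirmed and be wrongly dismissed as artefacts of the first assay.

The laboratory should develop the reaction separately, choosing the base for the reagent. For sulfonylation the first choice is quinuclidine free base in acetonitrile, which gives carbonate's yield without its salts. Supply enough to neutralize all the acid, start at 60 °C for 15 minutes, and vary concentration and time in replicate spikes. Finally, divide the absolute product area by that from an equal amount reacted in carbonate, with identical desalting, and aim for about 100%.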